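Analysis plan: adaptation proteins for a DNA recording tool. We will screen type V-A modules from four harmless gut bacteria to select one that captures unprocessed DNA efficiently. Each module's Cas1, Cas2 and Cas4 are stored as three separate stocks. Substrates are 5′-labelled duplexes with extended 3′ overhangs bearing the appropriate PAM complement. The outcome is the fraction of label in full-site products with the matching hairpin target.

The conventional screen would premix each module's proteins, but this could reject working modules, because type V-A Cas1 can suppress the Cas4 trimming on which integration depends. That behaviour is known only qualitatively from one system, so every module will be tested in both orders.

In the staged arm, 10 nM duplex will receive Cas4 alone in magnesium buffer with 1 mM DTT. Starting from 5 µM and 30 minutes at 18 °C, we will adjust dose and duration to retain shortened DNA. We will then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM target for 30 minutes at 30 °C. The simultaneous arm will receive identical amounts together. Both will be stopped with EDTA and proteinase K before denaturing PAGE.

Modules will be ranked by their better order. Controls will cover Cas4 omission, a catalytic mutant, pre-trimmed DNA, and cleavage with and without Cas1. A blank simultaneous lane will never by itself exclude a module, and claims about PAM removal will await junction sequencing.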